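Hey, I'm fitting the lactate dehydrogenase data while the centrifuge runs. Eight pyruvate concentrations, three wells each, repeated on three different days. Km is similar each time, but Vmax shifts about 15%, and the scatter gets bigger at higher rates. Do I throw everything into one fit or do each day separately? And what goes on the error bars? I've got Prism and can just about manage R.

Fit each day separately, then report the mean and SD of the three Km and Vmax estimates, with n = 3. Days are your independent repeats, while wells mostly measure pipetting. A 15% shift in Vmax with a steady Km is ordinary, and usually reflects active enzyme concentration or temperature.

Prism will do everything you need:

- Make an XY table with pyruvate as X and one data set per day, each with three replicate subcolumns. Enter blank-corrected initial rates.
- Choose nonlinear regression with the Michaelis-Menten model, keeping the wells as individual points.
- Weight by 1/Y², which suits scatter that grows in proportion to rate. Check that the weighted residuals form an even band. If the lowest rates now look much noisier, use 1/Y.
- Look for a downturn at high pyruvate, because LDH often shows substrate inhibition. If it's there, use the substrate inhibition model for all three days, since ignoring it pulls both Km and Vmax down.

If individual days give poorly defined Km values, use a global fit with Km shared and a separate Vmax for each day. Its confidence interval will probably be optimistic, because it treats every well as independent. Avoid fitting one curve through all 72 points, which mixes the daily shift into the noise.

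For the figure, I'd show each day in its own colour with its fitted curve, and error bars giving the SD of the three wells. If you want a single curve, average the wells within each day, then plot the mean and SD of those three daily means. Say which you used in the legend. Should you need a 95% confidence interval for either parameter, it is the mean plus or minus 4.30 times the SEM of the three estimates.

Before fitting, glance at the fastest wells' traces. NADH can run down quickly, so use only the early linear part, ideally the first 10% or so of the limiting substrate.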